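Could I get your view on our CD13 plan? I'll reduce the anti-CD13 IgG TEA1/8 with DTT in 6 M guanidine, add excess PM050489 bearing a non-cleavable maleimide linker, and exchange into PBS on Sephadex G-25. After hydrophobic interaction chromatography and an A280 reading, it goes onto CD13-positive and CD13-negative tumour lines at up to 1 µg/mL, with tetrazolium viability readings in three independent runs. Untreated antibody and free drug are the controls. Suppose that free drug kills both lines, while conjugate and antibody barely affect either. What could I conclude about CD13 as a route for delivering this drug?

I start with the tetrazolium signal, which reports metabolically active cells. For the conjugate to lower it, the antibody must bind CD13, enter the cell and be degraded to release an active drug species. Free drug shows only that the cells are sensitive.

Could the hydrophobic payload obstruct binding? With ordinary hinge-cysteine conjugation it sits far from the binding site, so I would not expect the large affinity loss needed to abolish killing.

But this reduction is in 6 M guanidine. That unfolds IgG and lets DTT open the buried intradomain disulfides as well as the interchain ones. Maleimide then caps those cysteines permanently, and exchange into PBS will most likely give misfolded, aggregated, drug-laden chains. If DTT remains, it will also consume maleimide, leaving poorly loaded but still denatured protein. Neither A280 nor a hydrophobic interaction peak demonstrates binding, and the untreated antibody never underwent this treatment.

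So I would expect this same flat result whether CD13 is an excellent delivery route or a useless one, and I could conclude nothing about CD13. The conjugate has most likely lost its binding site. I would remake it without guanidine, using roughly two to three equivalents of TCEP, or mild DTT followed by desalting, aiming for about four drugs per antibody. Before repeating the viability assay, I would confirm monomer by size exclusion, measure loading, and compare binding and uptake with the parent antibody on both lines.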